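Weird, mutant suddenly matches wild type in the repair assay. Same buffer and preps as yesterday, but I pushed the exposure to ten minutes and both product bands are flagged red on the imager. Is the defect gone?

Probably not. Red normally marks saturated pixels, so both product bands have hit the detector's ceiling and will look alike even if one contains much more product. The ten-minute image can't be used to compare them, but you probably don't need to repeat the reactions.

1. Reimage the same gel or blot at yesterday's settings, along with a series such as 10, 30, 60 and 120 seconds. Do it now if the signal is chemiluminescent, since it fades.

2. Choose the longest exposure with no flagged pixels in any band you're measuring. Adjusting contrast on the saturated image won't recover the information.

3. Subtract local background and calculate product as a fraction of product plus remaining substrate in each lane. Two unsaturated exposures should give about the same mutant to wild type ratio.

If even the shortest exposure saturates, rerun any leftover sample with a quarter as much loaded. Check too whether the imager saved earlier frames, as one may already be usable.

I'd expect yesterday's difference to reappear. If the two still match on an unsaturated image, the reactions may have reached a plateau, letting a slow mutant catch up. In that case, repeat with fresh protein dilutions and sample at about a quarter, half and all of your usual incubation time before concluding that the defect is gone.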